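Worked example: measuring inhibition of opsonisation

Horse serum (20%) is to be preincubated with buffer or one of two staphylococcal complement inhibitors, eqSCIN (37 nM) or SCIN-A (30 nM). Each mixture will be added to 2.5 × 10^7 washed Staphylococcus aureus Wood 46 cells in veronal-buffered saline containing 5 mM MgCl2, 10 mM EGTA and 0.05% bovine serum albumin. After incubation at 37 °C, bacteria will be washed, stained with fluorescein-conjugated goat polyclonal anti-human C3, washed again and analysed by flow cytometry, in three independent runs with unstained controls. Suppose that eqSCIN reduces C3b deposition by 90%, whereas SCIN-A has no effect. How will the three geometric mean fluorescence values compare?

The cytometer reports fluorescein retained on each bacterium, plus autofluorescence. Magnesium with EGTA permits alternative pathway activation, so 20% horse serum should deposit ample C3b. The antibody was raised against human C3, but the horse protein is similar enough for a polyclonal reagent to be expected to bind. Weaker recognition would reduce all three specific signals proportionally, preserving their order.

Antibody could also bind without any C3b being present, particularly through staphylococcal protein A, and unstained controls would not reveal this. To conceal the inhibition, that binding would have to rival the complement signal. Wood 46 has very little surface protein A, however, and goat IgG binds it weakly, so bacteria lacking C3b should be dim. Stained bacteria incubated in heat-inactivated serum would define this floor exactly.

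The buffer and SCIN-A samples should therefore have similar, high geometric means, with eqSCIN much lower, at roughly one tenth of the buffer value after background subtraction. For illustration, a background of 20 and a buffer reading of 1,000 would give about 1,000 with SCIN-A and 120 with eqSCIN.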